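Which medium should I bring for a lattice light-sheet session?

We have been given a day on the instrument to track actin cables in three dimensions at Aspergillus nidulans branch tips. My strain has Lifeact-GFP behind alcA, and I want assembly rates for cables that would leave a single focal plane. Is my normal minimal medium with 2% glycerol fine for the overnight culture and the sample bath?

**Best answer:** Replace the glycerol in both with 2% threonine plus 0.01% glucose. Lifeact stabilizes actin, and derepressed alcA makes plenty of it, so on glycerol you would be tracking cables assembling at roughly one-sixth of their natural pace. Surprisingly, the inducer mixed with a touch of repressor expresses less, giving dimmer cables with nearly normal behaviour.

The recipe rests on limited wide-field work, so rehearse with your own mounts. Vary the glucose a little and choose the weakest trackable signal, aiming for assembly at about 0.4–0.6 µm/s.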